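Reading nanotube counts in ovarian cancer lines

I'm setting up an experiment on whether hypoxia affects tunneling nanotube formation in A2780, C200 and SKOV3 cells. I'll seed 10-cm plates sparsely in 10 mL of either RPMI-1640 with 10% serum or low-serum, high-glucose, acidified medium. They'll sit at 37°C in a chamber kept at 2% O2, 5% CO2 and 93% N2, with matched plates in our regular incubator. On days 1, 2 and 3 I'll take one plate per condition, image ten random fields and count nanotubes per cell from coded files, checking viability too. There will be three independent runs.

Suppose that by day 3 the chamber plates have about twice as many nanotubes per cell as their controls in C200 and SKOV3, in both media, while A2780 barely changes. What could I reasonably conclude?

Let's start with what we actually count, which is thin strands between cells. Retraction fibres and bridges left after division can look similar, so stressed, shrinking cells could raise the score without making nanotubes. Those mimics would have to add as many strands as the entire control count. That is unlikely if viability and cell shape are comparable and we count only strands joining two cells above the plastic. Spacing also affects the chance of connecting, but we already have cell counts from the images to see whether density differs enough to matter.

Next, do the cells really experience low oxygen? Ten millilitres in a 10-cm plate is roughly 2 mm deep, so the medium should approach equilibrium within hours, although the plastic releases some oxygen and opening the chamber causes brief reoxygenation. That is short against three days. Respiration only lowers oxygen further at the cell layer, and 2% is generally low enough to stabilise HIF. If the exposure were ineffective, we would expect matching counts, so weak hypoxia cannot readily explain a doubling. Temperature and carbon dioxide are matched, and with normal humidification there is little reason to blame another chamber effect, especially when the result holds in two very different media.

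We can therefore reasonably conclude that three days at 2% oxygen roughly doubles morphologically identified nanotubes per cell in C200 and SKOV3, without requiring the low-serum, acidified medium, while A2780 responds little under these conditions. This fits an association with chemoresistance, particularly since C200 derives from A2780, but three lines cannot show that resistance causes the response or that nanotubes cause resistance. The counts also don't distinguish faster formation from longer survival of tubes, or demonstrate cargo transfer. A HIF-1α blot would be useful for asking whether A2780 senses the low oxygen yet fails to make more tubes.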